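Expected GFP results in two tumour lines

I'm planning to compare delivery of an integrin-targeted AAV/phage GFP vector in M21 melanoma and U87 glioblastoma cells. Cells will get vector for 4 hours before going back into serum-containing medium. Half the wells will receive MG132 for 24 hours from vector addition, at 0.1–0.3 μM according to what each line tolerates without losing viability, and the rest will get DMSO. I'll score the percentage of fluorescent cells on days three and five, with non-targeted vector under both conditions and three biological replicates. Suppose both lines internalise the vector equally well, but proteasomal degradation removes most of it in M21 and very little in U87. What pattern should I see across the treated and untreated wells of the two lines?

Untreated M21 should have a much lower percentage of GFP-positive cells than untreated U87. MG132 should raise M21 substantially and change U87 little, narrowing the gap. Non-targeted vector should stay near background with or without drug.

Since uptake is equal, the difference lies in how much vector survives inside the cell. M21 loses most of it to the proteasome, leaving plenty to rescue, whereas U87 has little loss to prevent. Your 24-hour treatment covers entry and early trafficking, when protection should count most. A tolerated dose will probably inhibit the proteasome only partly, so M21 need not reach the U87 level.

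MG132 can also inhibit calpains and cathepsins, which raises the question of whether a side effect could drive the GFP response. Those effects are generally more prominent at micromolar concentrations, and you are using 0.1–0.3 μM with viability preserved. A general boost to reporter expression would also tend to lift both lines. To overturn the prediction, a side effect would have to strongly favour U87 or suppress M21, and nothing here suggests either.

The pattern should be visible on day three and persist on day five, probably with more positive cells as the single-stranded genomes become transcriptionally active. Compare the MG132-to-DMSO ratio within each line and replicate: it should be well above one for M21 and close to one for U87.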